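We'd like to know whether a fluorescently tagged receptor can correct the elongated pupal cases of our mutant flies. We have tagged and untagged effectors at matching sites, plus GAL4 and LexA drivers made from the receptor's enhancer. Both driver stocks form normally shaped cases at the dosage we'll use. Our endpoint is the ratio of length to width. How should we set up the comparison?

Your drivers carry the same fragment, and reagents related in that way can repeat each other's artifacts. A receptor's own enhancer can interfere with a behavior, making rescue fail under both activators and suggesting that the gene is needed elsewhere.

Yours might even do that, but it could mislead you only by affecting the trait you score. You are measuring shape, which these drivers leave normal, and you are making no claim about behavior.

So run an ordinary rescue with whichever driver makes the crosses easier. Raise mutants expressing the tagged or untagged receptor alongside unrescued mutants and wild type, at equal density. Photograph the cases, measure them blind, and see whether the tagged receptor restores the ratio as fully as the untagged one.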